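What should set the last day of an experiment? In flies, smell neurons can be silenced by inducing a toxin gene, but the toxin also harms their axons. To avoid mistaking injury for a consequence of silencing, researchers use the shortest, gentlest induction that works and inspect the axons first.

In mice, cerebellar interneurons given a vector for the calcium indicator D3cpv brighten within days, then can degenerate within a week or two. Nobody knows why, but imaging can be scheduled backward from the onset of damage. Both timetables depend on how long the cells stay sound.

Try this exercise.

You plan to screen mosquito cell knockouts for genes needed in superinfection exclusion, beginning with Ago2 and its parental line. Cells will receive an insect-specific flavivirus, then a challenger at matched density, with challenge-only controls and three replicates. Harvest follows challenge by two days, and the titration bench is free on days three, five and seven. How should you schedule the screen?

The solution starts from the fact that waiting also lengthens exposure, and cumulative harm can overtake the process being measured. The first virus acts as the vector does, and harvest is the imaging session. RNAi-deficient cells may begin to suffer on days three to four and be severely damaged by day seven. A late harvest will probably exaggerate their exclusion, so the screen could discard a gene that matters.

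Run a pilot before booking. Give each line the first virus alone, and record appearance and MTT signal relative to its own mock on every candidate day. Neither matched density nor agreement among challenge-only controls replaces this. Choose a harvest at which both lines are comparably healthy and the parent already shows exclusion. Such a window may not exist. In that case, score Ago2 as "unresolved", however strong the suppression, because "not required" needs comparable viability.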